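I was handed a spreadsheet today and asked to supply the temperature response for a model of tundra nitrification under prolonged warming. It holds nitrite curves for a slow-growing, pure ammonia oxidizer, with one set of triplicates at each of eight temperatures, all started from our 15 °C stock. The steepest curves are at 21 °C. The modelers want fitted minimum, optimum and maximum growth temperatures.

First-batch rates can peak where an organism like this cannot keep growing. If I fit these, I might exaggerate nitrification under lasting warmth. One repeat won't do, since decline can continue after the second passage.

I'll run the warm treatments and a 15 °C control through at least three matched passages, comparing ln(nitrite) slopes. The fastest stable temperature will be my optimum, and only settled rates enter the fit. There is little evidence on how common this is, so ours may prove steady. I'll request a year to cover the cold end.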